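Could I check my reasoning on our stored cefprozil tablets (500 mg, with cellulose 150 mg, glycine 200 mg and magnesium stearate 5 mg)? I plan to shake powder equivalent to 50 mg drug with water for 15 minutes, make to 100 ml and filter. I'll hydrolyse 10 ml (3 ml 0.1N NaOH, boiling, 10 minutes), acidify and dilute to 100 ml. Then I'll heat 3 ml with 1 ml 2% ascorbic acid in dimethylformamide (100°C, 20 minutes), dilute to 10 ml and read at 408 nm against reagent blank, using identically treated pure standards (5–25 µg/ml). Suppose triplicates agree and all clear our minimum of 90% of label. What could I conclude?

At first sight, the tablets pass. Your dilutions put a full-strength sample at 15 µg/ml, in the middle of the standards, and the triplicates agree. But that reading requires the colour to come only from cefprozil, so let me follow what else reaches the tube.

Cellulose and magnesium stearate stay on the filter. Glycine dissolves freely and will survive the brief alkaline boil. Ascorbic acid heated in dimethylformamide is a colour reagent for primary amines, including amino acids: it oxidises to dehydroascorbic acid, which reacts with them rather as ninhydrin does. The products absorb broadly around 390 nm as well as near 530 nm, so I would expect glycine to contribute at 408 nm.

Is there enough to matter? Each tablet has about 2.7 mmol of glycine against 1.3 mmol of cefprozil, roughly two to one. I don't know their relative colour yields under your conditions, but even if glycine gave only a tenth as much per mole, it would add about 20 percentage points. A tablet at 75% of label could then read about 95%. Neither the reagent blank nor the pure standards contain glycine, so nothing corrects for it, and all three replicates would share the error.

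Storage pushes the same way. Because you deliberately hydrolyse the drug before measuring it, material whose beta-lactam ring has already opened may count as intact cefprozil. A glycine-containing placebo taken through the procedure would show the size of the excipient signal, but subtracting it would not solve that part.

So the apparent pass doesn't hold. The tablets may be fine, but these readings cannot establish that they contain 90% of label. Assay them by a stability-indicating HPLC method that separates intact cefprozil from its degradation products, with detection near 280 nm, where glycine does not absorb.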